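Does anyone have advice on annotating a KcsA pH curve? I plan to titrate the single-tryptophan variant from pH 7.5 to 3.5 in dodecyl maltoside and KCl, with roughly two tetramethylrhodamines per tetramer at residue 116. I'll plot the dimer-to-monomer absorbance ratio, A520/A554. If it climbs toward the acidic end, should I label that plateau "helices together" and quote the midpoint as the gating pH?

That plateau is the open gate, with the labeled sites farther apart. In your preparation, acid opening increases H-dimer absorbance, so the proposed label has the movement reversed. Stacking takes face-to-face alignment in addition to contact. One possible explanation is that the closed bundle keeps the dyes near each other but poorly oriented.

The curve is still a useful empirical indicator of state. Call its midpoint apparent, though, because in KCl it falls a few tenths of a pH unit below the gating midpoint.

To show the movement yourself, make another sample with about 0.05 dyes per subunit, so that labeled tetramers mostly have a lone dye. Titrate it beside your present material, reading fluorescence anisotropy. Nearby identical dyes exchange excitation energy (homo-FRET), which depolarizes their emission. Expect your heavily labeled sample to rise toward the sparse one as acid separates the sites. Make sure the lifetime holds steady over the range, as a shorter one would also push anisotropy up.

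Put the anisotropy curves beside the absorbance curve and label the acidic plateau "open, sites apart."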